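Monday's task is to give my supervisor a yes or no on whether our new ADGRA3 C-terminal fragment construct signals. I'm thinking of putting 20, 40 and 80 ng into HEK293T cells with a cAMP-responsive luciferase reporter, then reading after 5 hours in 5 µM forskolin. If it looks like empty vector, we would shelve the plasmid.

The routine single-dose test would fail a good construct. In HEK293T at 5 µM forskolin, this fragment's Gs stimulation and Gi/o inhibition nearly cancel.

I'll instead run my DNA series at 0, 5 and 50 µM, with and without pertussis toxin S1 to uncouple Gi/o, normalizing to matched vector. In these cells, omitting forskolin reveals stimulation, and S1 exposes a modest rise at 5 µM. If my construct reverses direction or rises with S1, I'll keep it and confirm masking by comparing Gs knockout and parental cells at 5 µM.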